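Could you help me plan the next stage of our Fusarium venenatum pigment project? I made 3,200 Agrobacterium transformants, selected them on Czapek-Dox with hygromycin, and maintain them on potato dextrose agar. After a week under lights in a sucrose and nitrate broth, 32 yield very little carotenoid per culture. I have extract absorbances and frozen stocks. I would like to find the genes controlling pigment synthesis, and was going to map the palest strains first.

Before mapping, find out whether those 32 can grow alone on Czapek-Dox. Selection after co-cultivation can let nutritional mutants through, perhaps because surrounding hyphae and bacteria feed them, although that mechanism is untested. In your broth they would yield almost no pigment, so choosing the palest could favor them. Just eight among your 3,200 would make up a quarter of your list.

Start by single-sporing every hit on potato dextrose agar and checking for bacteria. Wash the spores, then spot equal numbers on that agar, antibiotic-free Czapek-Dox and your solidified broth, using separate plates for each strain and the parent. Compare width and density a week later.

If a strain needs the rich agar, try pooled amino acids, vitamins and nucleobases, then split whichever pool works. Also try ammonium for nitrate, and glycerol or ethanol for sucrose, to catch assimilation and utilization defects. Strains that struggle everywhere belong in a general growth class.

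Finally, measure dry weight in broth and check whether supplements restore both mass and color. Map the pale, normally growing strains first, and confirm them by complementation.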